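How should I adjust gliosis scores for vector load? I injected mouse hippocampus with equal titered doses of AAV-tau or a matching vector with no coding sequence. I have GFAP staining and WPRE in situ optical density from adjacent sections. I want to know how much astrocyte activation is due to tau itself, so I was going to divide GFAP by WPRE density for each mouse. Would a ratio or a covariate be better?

RNA without an open reading frame tends to give faint dots, while coding RNA fills cells, so equal delivery can yield unequal WPRE density, even if tau kills neurons. Use neither adjustment. The ratio would inflate control gliosis, and the covariate would absorb part of tau's effect. Compare GFAP directly, after checking that the territory containing labeled cells, dots included, covers a similar fraction of each hippocampus. For actual load, measure vector DNA in mice collected before degeneration. Evidence for this pattern is limited, so inspect your own sections at high magnification.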